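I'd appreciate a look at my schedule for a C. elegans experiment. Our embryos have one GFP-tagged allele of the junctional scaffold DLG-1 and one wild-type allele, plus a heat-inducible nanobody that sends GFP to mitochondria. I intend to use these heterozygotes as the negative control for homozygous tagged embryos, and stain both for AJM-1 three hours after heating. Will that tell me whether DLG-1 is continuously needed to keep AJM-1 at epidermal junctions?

Treat the heterozygotes as an experimental group. Abruptly pulling away tagged scaffold may break complexes containing wild-type protein too, so both genotypes could respond. For negative controls, use heated embryos that have the nanobody but no tag, alongside heat-only and uninduced embryos.

Collect your first sample the moment heating stops, then every hour, because a released partner can return well before three hours. Stain for total DLG-1 to see whether any stays junctional. If you use mosaics, check untargeted neighbors for release too. This behavior is known from fly Dishevelled, so your series must test it in worms.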